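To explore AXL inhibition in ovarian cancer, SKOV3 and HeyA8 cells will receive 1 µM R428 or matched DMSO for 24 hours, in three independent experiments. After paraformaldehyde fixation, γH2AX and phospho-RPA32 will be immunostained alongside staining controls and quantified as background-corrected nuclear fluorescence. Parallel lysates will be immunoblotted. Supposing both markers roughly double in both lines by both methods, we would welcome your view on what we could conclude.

I picture a cell meeting R428. Within minutes to hours its AXL signalling should fall, while the drug, a lipophilic weak base, also collects in lysosomes. Over 24 hours most cycling cells spend time in S phase under treatment. If their forks struggle, RPA coats exposed single-stranded DNA, and checkpoint kinases phosphorylate RPA32 and H2AX. Prompt fixation, or lysis with phosphatase inhibitors, should preserve that state.

Could the cell simply be dying? Apoptosis produces intense γH2AX, so a small dying minority could double a blot signal. However, 1 µM for a day is a usual working exposure, and extensive killing is more likely with higher doses or longer treatment. I would expect mostly intact cells, and the images will show whether the increase is spread across normal nuclei or confined to a few condensed ones.

Could it be responding to something besides AXL loss? Lysosomal stress or another kinase would have to supply much of the increase to change the interpretation. AXL should be substantially inhibited at this dose, making it a reasonable explanation, but both lines and both methods share one compound, so their agreement cannot test that attribution.

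I would conclude that R428 roughly doubles DNA damage signalling in both lines, consistent with replication stress following AXL inhibition. That is a sound exploratory result, although it does not measure breaks or fork stalling directly. Before claiming that AXL itself protects replication, I would confirm reduced phospho-AXL and check that AXL depletion reproduces the increase, with little further effect from R428.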